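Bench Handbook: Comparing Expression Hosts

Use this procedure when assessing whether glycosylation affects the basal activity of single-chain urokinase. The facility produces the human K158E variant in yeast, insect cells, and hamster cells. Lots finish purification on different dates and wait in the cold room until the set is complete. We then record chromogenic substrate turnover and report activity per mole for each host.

1. Transfer every lot into PBS, pH 7.4, with 10 mM benzamidine directly after purification and dialysis. This step matters most. Plasmin-resistant K158E remains cleavable after residue 158, seemingly by urokinase, so unequal waits can create false host differences.
2. On measurement day, concentrate a portion if necessary, then remove the inhibitor by size exclusion. This order keeps the protein inhibited during concentration and prevents benzamidine from suppressing the readout.
3. Start reactions as soon as the protein elutes, because it is now unprotected. Use 100 nM protein and 50 µM substrate at 37 °C, with blank and two-chain wells. Dispose of unused eluate.
4. Examine reduced and unreduced samples on gels, since activated enzyme coelutes with precursor. Look for chains that separate upon reduction, allowing for glycosylation shifts.
5. Chart each lot's activity from day zero and remake any that rises beyond assay error. Data on mutant activation are few, and protection over weeks needs verifying.
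6. If you suspect host proteases, purify a catalytic serine-to-alanine mutant identically and hold it beside a K158E sample, both uninhibited. Cleavage of the inactive mutant points to contamination.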